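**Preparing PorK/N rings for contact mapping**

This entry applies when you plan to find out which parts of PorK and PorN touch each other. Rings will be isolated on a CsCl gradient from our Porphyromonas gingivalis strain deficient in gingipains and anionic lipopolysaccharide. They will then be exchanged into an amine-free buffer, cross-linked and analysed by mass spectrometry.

Cross-linked peptides are scarce, so the rings must dominate the sample. In this strain, the needle-complex protocol, with lysozyme before lysis, leaves mostly OmpA-like proteins.

1. Lyse in 1% dodecyl maltoside and clarify to remove debris.
2. Collect the rings at 142,000 × g for 40 min.
3. Resuspend in Tris containing 1% dodecyl maltoside, 500 mM NaCl, 5 mM EDTA and protease inhibitors. Add 0.5 mg/mL lysozyme for 15 min at 37 °C. Keep both digest and wash, since either might remove the contaminants.
4. Pellet again to leave released proteins behind, run the gradient, and cross-link the ring fraction.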